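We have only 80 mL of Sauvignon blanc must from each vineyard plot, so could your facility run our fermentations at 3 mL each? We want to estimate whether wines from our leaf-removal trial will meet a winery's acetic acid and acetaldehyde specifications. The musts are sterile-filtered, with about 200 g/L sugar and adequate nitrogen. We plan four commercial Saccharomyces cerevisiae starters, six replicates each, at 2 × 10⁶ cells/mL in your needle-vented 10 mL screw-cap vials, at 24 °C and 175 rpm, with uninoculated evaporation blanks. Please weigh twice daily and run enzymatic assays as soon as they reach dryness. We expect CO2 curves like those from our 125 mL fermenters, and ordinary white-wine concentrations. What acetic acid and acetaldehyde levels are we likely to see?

If these vials behave like larger fermenters, I'd expect ordinary values, roughly 0.2–0.6 g/L acetic acid and 20–60 mg/L acetaldehyde. I need to check whether they could ferment normally and still give different wine.

Sterile filtration and adequate nitrogen deal with spoilage and starvation. Each vial holds 0.6 g sugar and should lose nearly 0.3 g CO2, which is easily weighed, with blanks to correct for evaporation.

Then there's the headspace. Seven millilitres of air holds about 2 mg oxygen, or over 600 mg per litre of must, whereas winery fermentations receive around 10–20 mg/L. It won't all dissolve, but shaking such a shallow layer will keep replacing what the yeast consume early on. About 160 mL of CO2 will flush the vial, so I expect protection in mid-fermentation. As that flow fades, though, air can diffuse back through the needle. Prompt assays limit this late exposure but can't undo the early dose.

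Would the CO2 curves warn me? Not reliably, because Saccharomyces ferments at this sugar concentration even with oxygen present. Both analytes, however, respond to oxygen. I expect acetaldehyde to run high, possibly above 100 mg/L, although stripping could offset some, and labs have had mixed results on this rise in small shaken vials. Acetic acid can fall with modest aeration or rise with heavy exposure, so I can't give a dependable range or correction. A plot could pass or fail because of the vial.

I wouldn't use 3 mL to judge these specifications. I'll propose 8 mL per vial with minimal agitation, cutting headspace oxygen per litre about ninefold. Four starters in duplicate would use 64 mL per plot. Before committing those musts, I'd confirm on a plentiful must that this format matches the 125 mL fermenters for both analytes.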